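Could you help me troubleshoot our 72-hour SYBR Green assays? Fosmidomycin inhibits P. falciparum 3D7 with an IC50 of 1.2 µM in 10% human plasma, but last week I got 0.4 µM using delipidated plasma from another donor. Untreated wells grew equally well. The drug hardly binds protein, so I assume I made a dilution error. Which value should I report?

Numbers like these arise when parasites lose an outside source of prenols. With isoprenoid synthesis inhibited, they phosphorylate scavenged prenols to keep prenylating proteins. Just 10% plasma offers enough protection, probably through geranylgeraniol, that stripping its lipids cuts the IC50 to around a third. Untreated parasites do not need this supply.

Both values could therefore be right, but you also changed donors. Repeat with whole and delipidated portions from each of several donors. After dialyzing away solvent, give the delipidated medium 30 µM each of palmitate and oleate, plus 6 µM cholesterol. Test it at 0.025 to 6.4 µM drug in doubling steps, beside your usual whole-plasma series. Divide each whole-plasma IC50 by its partner and average the log ratios, since threefold is only a provisional guide.

Confirm rescue with 5 µM geranylgeraniol, extending those doses upward. If an available prenol kinase knockout shifts just as much on delipidation, suspect another cause, such as solvent.

Report each IC50 with its medium. Neither stripped plasma nor lipid-rich albumin eliminates salvage.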